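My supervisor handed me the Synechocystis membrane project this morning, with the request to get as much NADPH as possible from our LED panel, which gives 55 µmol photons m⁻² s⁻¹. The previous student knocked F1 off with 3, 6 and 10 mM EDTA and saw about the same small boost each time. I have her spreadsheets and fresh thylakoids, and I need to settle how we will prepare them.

I need to return purified phycobilisomes to the membranes after stripping. EDTA takes those antennae off too, so in light this weak her doses could look alike despite uncoupling differently. Restoring them should turn a gain of about a third into roughly a doubling.

I'll strip at 10 mM, wash into 10 mM MgCl₂, and give treated and untreated membranes antennae for 20 minutes in the dark before pelleting, adding more until rates stop improving. My target is the reconstituted, unstripped rate with 2 mM ADP and 5 µM FCCP. Less EDTA might suffice, which I'll test the same way.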